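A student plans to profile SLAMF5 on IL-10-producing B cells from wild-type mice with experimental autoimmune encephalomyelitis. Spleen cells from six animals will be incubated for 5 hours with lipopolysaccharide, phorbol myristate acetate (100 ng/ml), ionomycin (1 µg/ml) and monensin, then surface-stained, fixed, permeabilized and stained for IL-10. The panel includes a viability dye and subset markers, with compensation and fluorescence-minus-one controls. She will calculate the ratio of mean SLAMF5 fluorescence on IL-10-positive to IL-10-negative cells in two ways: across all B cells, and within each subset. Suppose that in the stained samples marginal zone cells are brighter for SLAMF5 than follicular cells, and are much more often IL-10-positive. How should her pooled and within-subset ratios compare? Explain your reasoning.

The pooled comparison mixes two things: differences within each subset, and differences in which subsets supply the cells. Her IL-10-positive gate will be enriched for bright marginal zone cells, while the negative gate will be mostly dimmer follicular cells.

For illustration, give marginal zone cells a fluorescence of 200 and follicular cells 100, regardless of IL-10. If marginal zone cells make up half of the positives and a tenth of the negatives, the pooled ratio is 150/110, or about 1.4, although both within-subset ratios are exactly 1.

Could the treatment upset this? Lipopolysaccharide, PMA and ionomycin might raise SLAMF5 on responding cells, although five hours with monensin limits delivery of new protein to the surface. Any induction could lift the within-subset ratios, but it would feed into the pooled ratio too. Removing the composition effect would take a strong opposing pattern between subsets, which nothing here suggests. Stimulation can also lower CD23 and CD21 and blur the gates, and fixation can alter fluorescence. However, the subset differences you describe were seen after all that handling, so the arithmetic applies to the cells as gated.

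She should expect the pooled ratio to be above 1 and higher than the within-subset ratios, which will fall toward 1 if subset composition explains most of the difference. They need not reach 1, and any remaining excess indicates an association between SLAMF5 and IL-10 within that subset. She should report both, describing them as measurements on stimulated cells.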